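How can a computer trace a picture perfectly and still get the answer wrong? Ask someone who grades pollen. Living grains take up a stain, but so do tiny blobs beside them, probably spilled cell contents. The computer counts both, and blob-prone varieties receive undeservedly good marks.

Or ask someone who studies biofilms, the communities that bacteria glue together. Amid the wreckage of a viral infection, strains that cannot make the glue may pile up anyway. The computer sees dark shapes and awards them biofilm. Each time, resemblance has substituted for identity.

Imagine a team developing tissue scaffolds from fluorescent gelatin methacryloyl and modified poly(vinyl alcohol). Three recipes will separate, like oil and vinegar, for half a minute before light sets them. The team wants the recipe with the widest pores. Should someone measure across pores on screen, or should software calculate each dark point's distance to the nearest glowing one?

The second method assumes that whatever glows is a wall, which leaves room for another case of mistaken identity. Alongside the pollen blobs and bacterial piles we can put beads of gelatin, marooned inside pores as they enlarge. These push the number down: think of sizing a ballroom by the largest circle that avoids its central pillar. One speck can halve the diameter, however faultless the tracing. If just one recipe harbours droplets, the team could discard its best candidate.

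Measuring on screen is the safer choice, running from wall to wall and disregarding droplets in all three recipes. To use the software, the team should first count gelatin islands that are detached in all three dimensions as pore, then verify the results against hand measurements.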